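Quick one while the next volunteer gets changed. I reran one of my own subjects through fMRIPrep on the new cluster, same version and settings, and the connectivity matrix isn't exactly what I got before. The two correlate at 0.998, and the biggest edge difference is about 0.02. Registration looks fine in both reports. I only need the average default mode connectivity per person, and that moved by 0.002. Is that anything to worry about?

No, that's nothing to worry about. Matrices correlating at 0.998, with a largest edge difference of 0.02, are consistent with ordinary rerun variation. A shift of 0.002 in mean default mode connectivity is far smaller than the usual differences between people, or between two scans of the same person.

fMRIPrep isn't exactly repeatable by default. Some registration and skull-stripping steps use random sampling, and multithreading or different processors can change the rounding. That slightly alters the alignment, masks and confounds, which carries through to the correlations.

Carry on with the new cluster, using the same container and settings, and note where each subject was processed. There's no need to redo finished subjects. If you ever need repeatable output, fix --random-seed and use --skull-strip-fixed-seed with --omp-nthreads 1, though it will run more slowly and different hardware can still leave tiny differences.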